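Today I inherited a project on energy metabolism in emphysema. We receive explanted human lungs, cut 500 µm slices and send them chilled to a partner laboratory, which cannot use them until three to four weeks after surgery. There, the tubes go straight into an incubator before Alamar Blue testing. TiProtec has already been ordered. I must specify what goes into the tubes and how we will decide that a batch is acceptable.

The customary choice would be to add deferoxamine and LK 614 against cold injury and accept batches by live/dead staining, but that could pass tissue with very little metabolism. In tumor-adjacent lung rewarmed in its storage solution, these iron chelators make little difference at two weeks, yet lower activity about twofold at three and fivefold at four. The stain misses the gap.

My draft will therefore specify TiProtec without either chelator. I cannot assume that emphysematous tissue behaves identically, especially as the underlying evidence is sparse, so our first shipments will carry both versions.

For every donor, I will measure Alamar Blue after an overnight rest and randomly allocate matched 4 mm punches to the two solutions. Our partners will test separate triplicates on days 21 and 28, warming the tubes for three hours at 37 °C before a two-hour assay. We will use matched readers and settings, and calculate 100 × (stored − blank) / (baseline − blank). That percentage will decide both the final recipe and batch acceptance.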